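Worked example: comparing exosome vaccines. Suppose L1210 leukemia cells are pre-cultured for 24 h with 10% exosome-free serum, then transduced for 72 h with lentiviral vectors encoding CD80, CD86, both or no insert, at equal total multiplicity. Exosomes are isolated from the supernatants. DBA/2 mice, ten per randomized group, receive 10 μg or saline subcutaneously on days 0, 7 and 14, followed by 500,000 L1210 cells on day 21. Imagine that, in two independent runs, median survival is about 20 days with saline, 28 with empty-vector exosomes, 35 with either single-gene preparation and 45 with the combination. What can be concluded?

The informative comparison is with empty-vector exosomes, since saline differs from the vaccines in tumour antigens, vesicles and everything that co-purifies with them. Transduction could alter vesicle size or composition, but all four preparations come from cells exposed to the same total multiplicity and are given at the same protein dose. General effects of transduction should therefore largely cancel. To explain the ranking, an unrelated disturbance would have to be insert-specific, add a week with either gene and add more with both. That is much less likely than an effect of two established costimulatory ligands, although particle counts and marker blots would help characterise the preparations.

Residual lentiviral particles are another consideration, because they resemble exosomes in size and can co-purify with them. They could act as an adjuvant and, along with serum proteins, account for part of the 10 μg. Equal infectious multiplicity does not guarantee equal physical particle numbers, so cancellation is imperfect. However, the combination receives no extra total vector, and there is no evident reason for it to carry more contaminant than both single-gene preparations. Carry-over mainly limits interpretation of the eight-day gain over saline, which cannot be assigned wholly to exosomal tumour antigen.

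The results, reproduced in two runs, support the conclusion that expressing CD80 or CD86 in L1210 cells makes their exosome preparations more protective, and that expressing both works best at this dose. Either gene adds about seven days of median survival over empty vector, and the combination adds about 17, ten more than either alone. This does not establish synergy, since additive gains predict 42 days and multiplicative gains about 44, both close to 45. The finding is prolonged survival after prophylactic vaccination, while the T-cell mechanism and efficacy against established leukemia would need separate experiments.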